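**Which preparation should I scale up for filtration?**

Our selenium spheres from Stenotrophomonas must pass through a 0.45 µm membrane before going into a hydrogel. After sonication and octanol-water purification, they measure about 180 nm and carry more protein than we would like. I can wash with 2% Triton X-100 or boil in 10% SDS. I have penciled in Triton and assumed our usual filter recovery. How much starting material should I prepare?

Run a small filtration pilot with both detergents before fixing the batch size. Triton removes less of the lipid-rich cap, usually including little protein, yet can aggregate particles more than boiling SDS. You could keep the unwanted protein and lose your particles on the membrane.

SDS removes most protein but does not guarantee passage. For unexplained reasons, even one strain can give either steady diameters or progressive growth with cap loss. Labs get mixed results, so test your own material.

Divide three batches into untreated, Triton (27°C, 20 minutes) and SDS portions (boiled for 0, 10 and 30 minutes). Wash each twice in water. In triplicate, assay particle-bound protein, lipid and carbohydrate per milligram of dry particles, calculating removal as 1 − treated/untreated. Separately, check diameter, polydispersity, zeta potential and electron micrographs before filtering, because filtration hides aggregates by removing them.

Then filter and measure selenium recovery. Choose a treatment that meets your protein limit, and divide the amount you need by its overall recovered fraction.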